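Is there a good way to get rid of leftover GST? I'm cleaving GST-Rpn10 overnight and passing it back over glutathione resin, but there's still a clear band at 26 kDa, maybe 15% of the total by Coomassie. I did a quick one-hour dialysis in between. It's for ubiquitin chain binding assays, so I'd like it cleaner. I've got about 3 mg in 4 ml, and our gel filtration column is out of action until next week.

The likeliest culprit is leftover glutathione. One hour of dialysis won't clear enough of it from the elution, and it stops GST rebinding. Dialyse your 4 ml against a litre of cold buffer at about pH 7.5 for three hours, then against a fresh litre overnight. Desalting is quicker if you have PD-10 columns, splitting the sample over two.

Then mix it with about 0.5 ml of fresh glutathione resin for an hour at 4°C and collect the flow-through plus one small wash. Batch binding helps because GST binds slowly, and fresh resin rules out exhausted capacity. Run the input, flow-through and beads on a gel, and repeat if the band is reduced but still visible.

If it doesn't budge, blot with anti-GST, since it could be an Rpn10 fragment or GST that no longer binds. Anion exchange with a shallow gradient of roughly 50 to 500 mM NaCl is the best fallback. I wouldn't wait for gel filtration, because GST is a dimer of about 52 kDa and may overlap with Rpn10.

Check that uncleaved fusion is gone too, since its dimerization can inflate apparent affinity for ubiquitin chains, and include a GST-only control in the assay. Next time, cleave on the washed beads, so most GST stays behind and there's no glutathione to remove.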